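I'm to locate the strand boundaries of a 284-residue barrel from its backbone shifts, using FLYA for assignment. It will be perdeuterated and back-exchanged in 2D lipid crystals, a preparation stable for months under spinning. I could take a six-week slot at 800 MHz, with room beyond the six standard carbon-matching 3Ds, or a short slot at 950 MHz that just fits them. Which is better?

Most people would worry about deterioration during the longer run, but months of stability cover that.

What bothers me is ordering so many units when their measurements are connected only through a shared key. In a big population, keys get duplicated and near matches abound, so even clean data can leave the order undecided.

My keys would be amide peaks, each collecting carbons that resemble those of several other residues. Probably for this reason, six spectra can leave automation at about a quarter of such a barrel, even with excellent resolution. The higher field could give me handsome spectra and too few consecutive assignments to see where strands end.

I'll take the longer slot and commit the extra time to one complete pair. Following (H)CANH and some short trials, I'll choose 4D (H)COCANH and (H)(CO)CACONH if sensitivity is sufficient, with the two nitrogen-linking 3Ds as my alternative. The evidence is slim, but either pair can about double coverage, and piling on more spectra gains little. I'll keep all six standard spectra, add the pair, and then check and extend the stretches manually towards the strand ends.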